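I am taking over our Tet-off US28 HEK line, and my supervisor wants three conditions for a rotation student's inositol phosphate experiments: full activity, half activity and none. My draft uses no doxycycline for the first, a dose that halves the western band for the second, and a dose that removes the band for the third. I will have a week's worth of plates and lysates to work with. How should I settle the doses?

I should pick the half-activity dose from measured signaling and use US28-null cells for zero. Halving the band will leave too much activity, since roughly half the raw signal remains even after over 90% of the protein is gone. Beyond 99% removal, a fifth to a quarter remains. These guides come from one clone and include background, so I need my own curve.

I'll test no doxycycline and a series across 1–1000 pg/ml, treating null cells identically. After labeling with tritiated myo-inositol, I'll allow three hours in 20 mM lithium chloride and divide inositol phosphate counts by total incorporated label. Sister wells will supply a blot at several exposures.

Once I've confirmed that full expression reads above the null, I'll subtract the null values and plot corrected signal against protein. Any dose that reads well above the null counts as active, even with an empty lane.

The student gets untreated cells for full activity, the dose giving half the corrected signal for half, and the null line for none.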